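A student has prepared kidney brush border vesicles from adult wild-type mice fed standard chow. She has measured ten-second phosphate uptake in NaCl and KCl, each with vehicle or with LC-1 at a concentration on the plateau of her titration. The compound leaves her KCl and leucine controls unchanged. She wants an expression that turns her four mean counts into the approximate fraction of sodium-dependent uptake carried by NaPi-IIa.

Counts in NaCl combine sodium-driven transport with binding and sodium-independent entry. Subtracting the matching KCl counts removes those last two terms. Because transporters work in parallel, the corrected vehicle uptake is a sum:

V = A + B + R.

Here A is NaPi-IIa, B is NaPi-IIb plus NaPi-IIc, and R is transport outside this SLC34 family. LC-1 inhibits all three family members, so at full block the corrected uptake is P = R. It follows that

V − P = A + B.

Reading this difference as NaPi-IIa therefore introduces an error of B. In human kidney vesicles, B is roughly 20–40% of V, and one must find A with a selective inhibitor such as BAY-767, running LC-1 alongside to distinguish B from R.

These vesicles, however, come from adult mice, where B is close to zero. The difference reduces to V − P ≈ A, giving

NaPi-IIa share ≈ 100 × (V − P)/V.

Her four means are sufficient. She should apply this expression to each preparation and report the results as the NaPi-IIa contribution.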